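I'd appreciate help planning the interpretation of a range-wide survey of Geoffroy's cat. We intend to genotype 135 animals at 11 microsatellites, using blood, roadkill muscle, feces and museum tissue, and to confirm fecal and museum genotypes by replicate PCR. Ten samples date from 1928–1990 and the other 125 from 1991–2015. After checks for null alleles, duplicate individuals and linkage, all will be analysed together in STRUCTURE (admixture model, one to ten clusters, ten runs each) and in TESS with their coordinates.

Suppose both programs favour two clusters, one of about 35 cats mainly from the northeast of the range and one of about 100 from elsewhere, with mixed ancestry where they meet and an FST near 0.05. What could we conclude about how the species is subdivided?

Let's imagine our map proves wrong despite clean genotypes, and work backwards. Replicate PCR cannot see that we pooled different decades, so could drift be posing as geography? Only ten cats predate 1991, and they cannot supply a cluster of 35. The rest span roughly five generations, over which drift would give an FST near 0.05 only with an effective size of around fifty. That is implausible for a widespread, fairly common cat.

Next, we might have cut a smooth gradient in two. Both programs can do this under isolation by distance, especially with patchy sampling, so their agreement is only partial reassurance. This could readily exaggerate the boundary's sharpness, although the northeastern allele frequencies would still differ.

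Finally, Geoffroy's cat hybridises with the southern tiger cat in southern Brazil, and our checks would miss introgressed alleles. These could contribute if many northeastern samples come from that contact zone, but would need to be widespread to explain the whole group. That bears mainly on why the group differs.

We can therefore conclude that there is modest geographic structure, with a northeastern group differentiated from the remainder and probably connected to it by gene flow. Dropping the ten old samples should leave this intact. Before claiming a discrete boundary, we should test whether pairs across it differ more than equally distant pairs within groups, and see whether the pattern survives removing contact-zone cats. The result would not establish subspecies, or exclude finer structure beyond the resolution of eleven loci.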